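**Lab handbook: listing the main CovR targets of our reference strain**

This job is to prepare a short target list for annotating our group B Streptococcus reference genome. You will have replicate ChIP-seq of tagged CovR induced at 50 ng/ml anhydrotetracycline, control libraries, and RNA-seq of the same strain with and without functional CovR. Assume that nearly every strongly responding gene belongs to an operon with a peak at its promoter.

1. **Use the existing dose.** Low induction can make shared sites look unique when strains are compared. This list concerns one strain, and its peaks already account for nearly all the strong expression changes, so more inducer would add little.

2. **Screen against the untagged and uninduced libraries.** These help separate induced CovR binding from background.

3. **Keep peaks enriched more than fourfold, with an irreproducible discovery rate below 0.05.** This selects strong signals on which replicates agree.

4. **Match promoter peaks to responding operons.** Binding together with an expression change supports direct regulation. Tabulate peaks outside promoters separately, since their role is less clear.

5. **State the strain, dose and growth conditions.** A later reader might otherwise set your list beside another isolate's and mistake omissions for differences. That comparison would call for two doses plus measurements of CovR abundance and phosphorylation. The link between phosphorylation and binding varies between labs' reports and would need checking in those isolates.

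6. **File the list as this strain's main targets.** The single-dose data answer the question, so order no more libraries.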